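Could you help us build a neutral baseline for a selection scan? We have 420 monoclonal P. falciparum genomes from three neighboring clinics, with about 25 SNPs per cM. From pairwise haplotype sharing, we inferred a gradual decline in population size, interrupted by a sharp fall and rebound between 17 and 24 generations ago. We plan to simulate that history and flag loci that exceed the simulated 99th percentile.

Test the fall before building it in, because a false bottleneck would distort your threshold. Segments inherited from ancestors under 1.5 generations back can contribute to an IBDNe dip at that position, however accurate the caller.

First, call segments with hmmIBD at a 2 cM minimum. Moving to 4 cM would keep relatives' long segments and weaken your older estimates.

Next, simulate a smooth decline with your sample size, recombination rate and marker density, saving the genealogies. Delete true segments younger than 1.5 generations and any calls overlapping them in the same pair. Compare IBDNe curves before and after, for both true and called segments. Expect a much shallower dip, but verify this, as experience varies among labs.

Your real segments cannot be aged this way. Instead, divide each pair's summed segment length by the map length, and prune relatives at several thresholds down to 0.25. Calibrate this unvalidated substitute in the simulations, since overpruning can inflate recent sizes.

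Finally, base your null on the broad decline, keeping the bottleneck version as a sensitivity analysis.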